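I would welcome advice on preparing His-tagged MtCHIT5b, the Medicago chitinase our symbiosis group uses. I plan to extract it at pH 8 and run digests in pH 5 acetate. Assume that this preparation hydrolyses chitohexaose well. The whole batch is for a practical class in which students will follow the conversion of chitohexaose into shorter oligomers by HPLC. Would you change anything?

Your procedure fits the job. Extraction at pH 8 followed by a pH 5 assay becomes a concern when someone asks whether a chitinase cleaves Nod factors, because that activity can go unseen while oligomers are still digested. Your students will use only chitohexaose, and on your assumption the preparation already performs the very reaction they will measure.

Purify the batch as you intend and measure its protein concentration. Before the class, run a short time course at a few dilutions, using enzyme kept as it will be on the day. Pick a dilution that lets students watch the substrate peak shrink and the product peaks grow within the session. Provide a zero-time sample, a tube without enzyme and oligomer standards, so that they can assign peaks and attribute the change to the chitinase.

A second purification or an extra assay buffer would add work without serving this exercise. Go ahead with extraction at pH 8 and digestion at pH 5.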